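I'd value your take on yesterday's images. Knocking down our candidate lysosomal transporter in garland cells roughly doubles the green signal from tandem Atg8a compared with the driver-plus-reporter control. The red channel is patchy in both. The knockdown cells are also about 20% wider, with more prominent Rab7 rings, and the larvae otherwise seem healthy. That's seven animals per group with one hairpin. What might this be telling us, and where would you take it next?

My best bet is that the knockdown slows lysosomal degradation. GFP normally fades in acidic autolysosomes, so extra green alongside prominent Rab7 rings and bigger cells suggests an endolysosomal backlog. An earlier autophagy block or increased reporter expression could also contribute. Increased induction is less likely, because garland cells seem to consume the reporter so fast that more autophagy makes them dimmer. Patchy red in both groups is unsurprising, since mCherry persists in lysosomes, so I wouldn't rely on red/green ratios.

I'd take it forward in this order:

1. Revisit the existing images, using each animal as one replicate. Compare mean background-subtracted GFP over the whole cell, because 20% more width gives about 44% more area. Green inside Rab7 rings suggests poor quenching or digestion, puncta outside suggest stalled fusion, and diffuse green suggests more reporter or an early block.
2. Repeat with a non-overlapping hairpin and a control hairpin to match UAS dosage. One hairpin is your main weakness, so follow with a mutant or RNAi-resistant rescue. Brighter may not mean less autophagy in every setup, so check that Tor RNAi lowers green and Atg5 RNAi raises it.
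3. Stain for Ref(2)P and endogenous Atg8a without the reporter. Accumulation of both supports impaired clearance.
4. Try LysoTracker and Magic Red on live cells. Losing both points to acidification, while losing only Magic Red points to protease delivery or activity.
5. Compare both genotypes with and without bafilomycin. A smaller rise in the knockdown supports a block, while a larger one favours induction.

Include Vps16A RNAi as a fusion-block comparison if you can. Healthy larvae don't argue against any of this, as they tolerate nephrocyte defects well.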